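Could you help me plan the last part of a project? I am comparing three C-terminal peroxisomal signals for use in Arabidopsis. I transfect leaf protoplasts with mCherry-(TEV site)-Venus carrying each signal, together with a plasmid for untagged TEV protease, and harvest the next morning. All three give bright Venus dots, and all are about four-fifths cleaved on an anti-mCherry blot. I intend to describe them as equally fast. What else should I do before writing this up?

Find out where the mCherry is before you call this a tie. Your blot measures import speed only if imported reporter is safe from TEV. Peroxisomes take up folded proteins along with their binding partners, so the protease can probably travel in on the reporter and cut it there. Signals that differ about tenfold in import before cleavage could then give the same bands. The cell still records the order of events, because an early cut leaves mCherry in the cytosol and a late cut leaves it in the organelle.

Here is what I would do.

1. Keep reporter expression fixed and vary protease about a hundredfold, with a protease-free sample as well. Putting both genes on one plasmid will help keep their ratio consistent.
2. Collect confocal stacks. Venus should form dots at every dose, and mCherry should do so without protease. Those dots show that a signal works, but say little about its speed.
3. Pick one dose for all three signals at which you can measure red fluorescence in both dots and cytosol.
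4. Outline peroxisomes using Venus. Subtract background and divide their mean mCherry intensity by the cytosolic mean to obtain B. Keep chloroplasts and the vacuole out of your masks.
5. Calculate the fraction imported before cutting, f = Bv/(Bv + 1 − v). For your cells, estimate v as peroxisomal volume divided by the combined volume of peroxisomes and the space free mCherry occupies. A yeast value will not transfer.
6. Rank the signals by f, treating the numbers as rough because small organelles blur.
7. Retest the winner on your intended cargo, since the residues just upstream of the signal affect import.

The support for this approach comes from budding yeast, and protease entry has not been shown directly. You can check your own system by blotting and imaging the same batch. If much more reporter is cleaved than cytosolic mCherry accounts for, the bands are overstating cleavage before import.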